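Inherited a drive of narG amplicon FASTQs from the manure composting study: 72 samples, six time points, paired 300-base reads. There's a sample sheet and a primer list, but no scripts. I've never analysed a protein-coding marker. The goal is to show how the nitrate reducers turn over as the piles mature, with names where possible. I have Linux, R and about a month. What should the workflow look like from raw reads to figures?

I'd use DADA2 to infer sequence variants (ASVs), check them as proteins, and name them against a narG reference tree. Allow a week each for processing, annotation, statistics and figures.

1. Work out the amplicon length from the primers first. Some common narG products are about 650 bases, which your reads cannot span. Match files to the sample sheet, identifying piles, runs and blanks, and inspect quality with FastQC and MultiQC.

2. Remove primers with Cutadapt, including any read-through on short products. Try a few samples before running all 72.

3. Run DADA2 separately for each sequencing run, starting with maxEE of 2 forward and 4 reverse. Merge pairs if at least 20 bases overlap after trimming. Otherwise, use forward reads truncated to around 240 bases. Remove chimeras and track losses at each step.

4. Search ASVs with DIAMOND blastx against NarG references from NCycDB or UniProt, including relatives such as the nitrite oxidizers' NxrA to catch lookalikes. Translate in the matching frame, discarding off-target sequences and those with internal stops or frameshifts.

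5. Align the proteins to named references and environmental clones with MAFFT, build a reference tree with IQ-TREE, and place your sequences with EPA-ng. Expect many names to stop at family or above. Horizontal transfer can mix phyla within a gene clade, leaving sequences named only as Bacteria. If your tree shows this, label each reference copy by its well-supported clade and prefix every rank (`CladeA_Bacteria;CladeA_Pseudomonadota;...`) before assigning names with gappa or mothur's classify.seqs. Sequences can then keep a clade even when the phylum is uncertain. Check accuracy on held-out references, and report the clade with the deepest supported taxon, using "closest relative" as the safest wording.

6. In vegan, average Bray-Curtis distances over repeated rarefactions at a depth retaining nearly all samples. Test time with adonis2, restricting permutations within piles if they were resampled, and check dispersion. If ASVs are too sparse, group them by protein similarity or clade.

7. Identify changing groups with MaAsLin2, using pile as a random effect.

8. Plot an ordination with each pile's trajectory, dissimilarity from the starting community over time, and a heatmap of the top 30 groups ordered by when they peak.

Ask now for the temperature and nitrate records, which will help explain the succession. Describe changes as relative abundances of narG carriers, since these primers miss organisms that use only napA.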